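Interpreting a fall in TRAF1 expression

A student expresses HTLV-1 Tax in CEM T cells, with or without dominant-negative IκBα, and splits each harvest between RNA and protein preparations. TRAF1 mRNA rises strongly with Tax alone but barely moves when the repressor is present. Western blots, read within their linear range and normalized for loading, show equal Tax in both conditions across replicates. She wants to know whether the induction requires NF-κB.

Blocking NF-κB in T cells can destabilize Tax, and a target gene may then fall merely because its inducer is scarce. Reports of this effect vary between laboratories, so check Tax protein in the cultures that supplied your RNA.

Here that measurement already exists, and Tax is unchanged. Depletion cannot explain the result, and no Tax titration is needed. Calculate TRAF1 fold changes against the corresponding controls without Tax, compare them across replicates, and report that the data support NF-κB-dependent induction in these cells.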